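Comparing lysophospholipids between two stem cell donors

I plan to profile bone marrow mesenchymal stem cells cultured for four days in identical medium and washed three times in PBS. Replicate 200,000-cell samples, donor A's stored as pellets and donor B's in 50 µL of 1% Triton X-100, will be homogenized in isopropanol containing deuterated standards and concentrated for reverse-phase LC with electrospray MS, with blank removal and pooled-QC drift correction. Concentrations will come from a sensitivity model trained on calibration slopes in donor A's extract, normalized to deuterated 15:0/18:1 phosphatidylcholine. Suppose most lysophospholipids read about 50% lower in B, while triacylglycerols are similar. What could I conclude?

I start with what the calibration assumes. Its slopes were measured in an extract of plain cell pellets, and they transfer only if each lipid ionizes similarly, relative to the standard, in the other samples. Would ordinary donor differences break that? With the same cell type, medium and cell number, I doubt they would halve the response of most of a lipid class.

But donor B's samples also contain Triton. Fifty microlitres at 1% is about 500 µg of detergent, against roughly a few to tens of micrograms of cellular lipid. It dissolves in isopropanol and stays through concentration. On a reverse-phase column, its family of ethoxylated oligomers elutes as a broad band in the earlier part of a lipid gradient, around where lysophospholipids typically appear. That much surfactant competes strongly for droplet surface and charge, so twofold suppression is entirely plausible. Triacylglycerols elute much later and would largely escape, giving exactly this pattern.

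Would the corrections rescue it? The deuterated diacyl phosphatidylcholine elutes later than the lysophospholipids, so it doesn't experience the same suppression. Blank removal deals with background peaks, and pooled QCs deal with drift, but neither restores signal lost in one group. Storage as a detergent lysate could also change enzymatic formation or breakdown of lysophospholipids, although I'd rank that second.

I couldn't conclude that donor B has less lysophospholipid. Donor and storage method are completely confounded, and Triton suppression is the likeliest explanation, so the similar triacylglycerols offer no reassurance. I'd store both donors' cells as detergent-free pellets and quantify against deuterated lysophospholipid standards. If your existing mix includes one, check whether its raw signal also falls in B. Splitting a donor A extract and adding the same amount of Triton to one half would show directly how much of the 50% drop the detergent reproduces.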